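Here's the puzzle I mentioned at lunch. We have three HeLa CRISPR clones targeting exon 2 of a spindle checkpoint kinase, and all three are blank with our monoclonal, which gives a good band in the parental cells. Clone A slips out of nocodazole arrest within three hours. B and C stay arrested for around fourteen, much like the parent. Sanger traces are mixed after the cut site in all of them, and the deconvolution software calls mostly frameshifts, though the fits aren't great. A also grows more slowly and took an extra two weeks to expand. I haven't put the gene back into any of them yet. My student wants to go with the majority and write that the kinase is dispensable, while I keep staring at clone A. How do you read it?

My bet is that A is your only true loss of function, and that B and C still make some kinase. Frameshifts in an early exon often leave a shortened protein through exon skipping or a downstream start, and either could remove your epitope. A few percent of normal levels can sustain the checkpoint, as the field learned with Bub1. HeLa also carries extra copies of many loci, so those poor fits could hide an in-frame allele.

The alternative is that A has an unrelated defect, from an off-target cut or clonal variation. Its slow growth fits either story. Less likely, B and C are real nulls that have adapted. None of this yet supports calling the kinase dispensable.

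The quickest test is to treat B, C and the parent with two separate siRNAs against downstream exons, at 10 to 20 nM for 48 hours, alongside a nontargeting control. Film at least 50 cells each in 3.3 µM nocodazole. If B and C now slip early, they were living on residual kinase. A selective inhibitor is a useful cross-check, though it will miss scaffolding functions. Try low-dose taxol too, since full nocodazole can mask a weakened checkpoint.

Start the rescue of A now, using guide-resistant cDNA near endogenous levels, with empty vector and kinase-dead controls. Restored arrest ties the phenotype to your gene, while failure despite proper expression and localization points to a clonal artifact. Meanwhile, deep sequence the target amplicon in all three, run RT-PCR from exon 1 to downstream exons, and blot mitotic lysates with an antibody against the other end of the protein.

If it stays ambiguous, look for residual peptides by immunoprecipitation and mass spectrometry, then delete the kinase domain with two guides or use a degron, which is better if nulls are barely viable. Freeze early vials of A today, because sick clones get overtaken by adapted cells.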